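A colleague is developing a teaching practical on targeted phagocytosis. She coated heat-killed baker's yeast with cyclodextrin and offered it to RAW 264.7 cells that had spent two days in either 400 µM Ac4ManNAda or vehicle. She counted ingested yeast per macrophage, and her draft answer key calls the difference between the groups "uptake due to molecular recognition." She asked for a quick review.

The key overlooks activation by the label. This treatment alone increases CD11b and pushes CD86 and F-actin to about lipopolysaccharide levels, although nitric oxide stays flat. Offer one labeled batch coated, uncoated and amantadine-preblocked coated yeast. Coated minus uncoated uptake estimates recognition and should shrink with blocking. Labeled minus unlabeled uptake of uncoated yeast estimates activation. Also treat separate macrophages with free amantadine or ManNAc and stain for those markers. Expect amantadine to reproduce part of the response and the sugar to leave them unchanged.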